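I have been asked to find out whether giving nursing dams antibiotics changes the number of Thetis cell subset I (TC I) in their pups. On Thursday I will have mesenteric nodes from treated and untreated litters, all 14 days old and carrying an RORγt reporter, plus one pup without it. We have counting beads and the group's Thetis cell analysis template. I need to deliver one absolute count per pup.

What has to be true for a cell to enter my count? If the template starts from RORγt+ events, it has to glow, and TC I are the weakest RORγt expressers among Thetis cells. I would miss close to half. Could I double the answer? No, because antibiotics might dim the reporter without removing a single cell. Crossing in RORγt-Cre would not rescue me either, as most reporter-negative TC I escape fate labelling.

So I need a definition independent of RORγt. From live CD45+ singlets, I will dump TCRβ, TCRγδ, CD19, B220, NK1.1, CD88, Ly6C and Siglec-F-high events, then count all CXCR6− MHCII-high NCAM1+ cells. That means preparing a fluorescence-minus-one tube for NCAM1. I will multiply events by beads added over beads acquired, then divide by the fraction stained.

Only afterwards will I look at the reporter, thresholded on the noncarrier pup. If my untreated animals come out almost entirely positive, I should hunt for a forgotten parent gate. Each pup's row will hold its total and both reporter fractions. I cannot assume the gate holds after antibiotics, so I will also check AIRE in the negative cells.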